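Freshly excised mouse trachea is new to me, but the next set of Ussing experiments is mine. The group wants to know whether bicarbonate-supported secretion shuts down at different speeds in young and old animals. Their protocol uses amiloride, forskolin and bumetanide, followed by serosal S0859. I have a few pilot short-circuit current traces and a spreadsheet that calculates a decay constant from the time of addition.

The priority is to time any early upward current, so that I can keep it out of the fit. For each age, I will pretreat matched tissue with CFTRinh-172 and run the protocol with S0859 or vehicle. S0859 can briefly raise current, and the spreadsheet could turn unequal rises into an apparent age difference in speed.

In human bronchial cultures that rise is CFTR-independent and sensitive to CaCCinh-A01, hinting at calcium-activated chloride channels. I cannot assume the same here, since a transient can persist in mouse trachea at 30 µM, and the blocker can suppress the cAMP response itself. Unless it eliminates the transient while preserving that response, I will leave it out.

Subtraction is doubtful too. If my blocked trace ends below baseline, subtracting it discards true inhibition.

So I expect to fit only the post-transient points to I(t) = I∞ + A·exp(−t/τ), a plateau plus a decaying term, and then shift the start later to test the apparent τ. If little decline remains by then, I will compare the ages by plateau inhibition.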